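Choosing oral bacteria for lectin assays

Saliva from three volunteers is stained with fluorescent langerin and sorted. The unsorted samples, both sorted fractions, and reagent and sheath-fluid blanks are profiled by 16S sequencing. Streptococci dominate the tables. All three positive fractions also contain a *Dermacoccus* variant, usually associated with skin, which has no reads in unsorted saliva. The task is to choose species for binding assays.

Such a pattern can arise because sorting concentrates stained cells, lifting rare binders above the detection limit. Intact cells from someone's skin can be collected for the same reason. Deleting *Dermacoccus* as a contaminant could therefore discard a real binder.

Keep two lists. For variants detected in every input and above 0.1% in at least two, average f × p / u across volunteers. Here f is the proportion of positive events, and p and u are relative abundances in the positive fraction and input.

List separately the variants undetected in inputs but recurring in positive fractions. Leave these unscored, since any pseudocount would determine their rank. Reagent DNA also recurs, so demote those at similar levels in blanks or negative fractions of matched cell number.

Culture candidates from both lists, whatever their habitat. Titrate langerin by flow cytometry, including the sorting concentration, with unstained and any detection-antibody-only controls. Require inhibition by 20 µg/mL mannan and, separately, 10 mM EGTA. If *Dermacoccus* passes, report a binder detected only after sorting. Oral residence requires independent evidence.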